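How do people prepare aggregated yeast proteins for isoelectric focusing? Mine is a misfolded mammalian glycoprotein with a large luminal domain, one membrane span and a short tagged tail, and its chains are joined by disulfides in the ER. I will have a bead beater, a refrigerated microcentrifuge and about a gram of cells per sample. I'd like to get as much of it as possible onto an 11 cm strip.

The membrane span is what separates your job from most aggregate protocols. Those treat lipid as dirt to be washed off. When the aggregate is actually sitting in that lipid, washing it off can cause further aggregation, probably because hydrophobic stretches find each other once their shelter is gone.

You will see 1% Triton X-100 recommended everywhere for inclusion bodies. On yeast material like yours, it can turn aggregates that dissolve readily in focusing buffer into larger ones that need SDS or guanidine plus reductant. Most of your protein could be spun out before it ever met the strip. This is known for only a few proteins, but yours fits the description.

Leave detergent out until the membranes meet the complete reducing buffer. Break the cells in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Remove debris at 800 × g for 5 minutes, then pellet the membranes cold at 16,000 × g for 45 minutes. Without washing, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for an hour at room temperature, repeat the long spin at 20°C, and focus the supernatant with 0.5% ampholytes.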